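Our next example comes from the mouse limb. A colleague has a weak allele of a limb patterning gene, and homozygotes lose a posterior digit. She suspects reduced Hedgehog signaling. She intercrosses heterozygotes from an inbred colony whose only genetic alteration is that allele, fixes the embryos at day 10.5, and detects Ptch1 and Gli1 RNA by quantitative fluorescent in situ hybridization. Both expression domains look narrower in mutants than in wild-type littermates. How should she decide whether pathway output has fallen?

Compare mutants directly with wild-type littermates at the same somite stage. Matching the stage matters most, because these domains change quickly and a slightly younger limb can look like a limb with less signaling.

You may be wondering whether she needs more genotypes first. Think about when that would be necessary. Had she bred in a reporter such as Ptch1-lacZ, her measuring device would have been part of the developing animal. A reporter can disrupt a gene or add regulatory DNA, and a weakened limb may respond to that even when a healthy limb looks normal. She would then have to compare mutants with and without it before believing the phenotype.

But look at her colony. The weak allele is the only alteration, and she detects the embryo's own transcripts with probes added after fixation. Those probes cannot have changed how the limb grew. The ordinary comparison is the right one, so let us go through it.

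First, she pairs embryos by somite count, drawing on several litters, and compares forelimb with forelimb. Second, she hybridizes both genotypes together and images them at the same settings, avoiding saturation. Third, she hides the genotype labels, subtracts background and applies one rule for drawing the edge of each domain. Fourth, she records signal intensity and domain area, dividing that area by limb bud area so that a smaller bud does not mislead her. Finally, she estimates the difference between genotypes with a confidence interval, counting each embryo once and allowing for litter.

If both target genes are reduced, she can conclude that Hedgehog pathway output is lower in mutant limb buds at this stage. Whether that reduction causes the missing digit is a further question, but the design she already has answers the one she asked.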